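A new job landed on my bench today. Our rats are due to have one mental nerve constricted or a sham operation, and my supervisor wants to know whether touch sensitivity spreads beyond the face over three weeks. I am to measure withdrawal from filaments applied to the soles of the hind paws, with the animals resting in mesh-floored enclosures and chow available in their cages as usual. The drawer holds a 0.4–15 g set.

These readings arise when a resting rat lifts its foot from a filament pushed up through the floor. Does the mental nerve injury mean I need anything special?

It would if I were testing the chin. Rats investigate objects near the face, so they are trained to rear and eat from the hand. Thresholds then sit around 16–32 g, requiring filaments up to 40 g, and the uninjured side can drift upwards and mimic hypersensitivity on the injured side. But my site is the hind paw, and nobody is feeding the rat during measurement. The ordinary paw procedure and the set in the drawer are right for this.

1. I'll accustom the rats to the enclosures over a few days, then allow about 20 minutes of settling at each session. Someone else will code the animals so that I don't know their groups.
2. I'll collect baselines from both paws before surgery, using 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g.
3. Beginning at 2 g, I'll press perpendicular to the middle of the sole until the filament bends, holding for several seconds. A brisk lift, shake or lick counts as positive. If the rat walks off, I'll repeat the trial.
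4. I'll move one filament lighter after a response and one heavier after none, pausing between applications. After the first change in response, I'll apply four more.
5. I'll calculate the 50% threshold as 10^(X + kδ) grams. X is log10 of the last force, k is Dixon's value for the response pattern, and δ is about 0.22 for this set. A paw that never responds gets 15 g.
6. I'll repeat this weekly at the same time of day and compare changes from baseline between constricted and sham animals.

A greater fall in the constricted group would support spread of sensitivity. I can book the room and start.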